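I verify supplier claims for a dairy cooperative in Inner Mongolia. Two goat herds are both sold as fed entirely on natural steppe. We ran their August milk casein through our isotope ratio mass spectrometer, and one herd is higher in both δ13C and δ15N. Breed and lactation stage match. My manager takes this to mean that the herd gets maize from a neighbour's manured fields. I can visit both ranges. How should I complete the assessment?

An honest supplier could produce this pattern. Wild C4 herbs can carry more nitrogen-15 than neighbouring C3 herbs, so a range rich in them can lift both values in milk. Allow for that before questioning the claim.

1. Collect the plants the goats eat, taking C3 and C4 species from the same unmanured patches. Gather several individuals of each, because one species can have a regional standard deviation of nearly 3‰.
2. Calculate D, the C4 minus C3 difference in δ15N within patches, weighting species by likely intake. Until those results arrive, use 2.3‰, a working average for dry northern Chinese grassland. Explore 1–5‰, expecting foxtail grass near the bottom and amaranth near the top.
3. Estimate each herd's C4 fraction. Correct casein δ13C to a diet value, then take f = (diet δ13C − C3 δ13C) / (C4 δ13C − C3 δ13C).
4. If the forages differ in nitrogen concentration, replace f with f × N4 / (f × N4 + (1 − f) × N3), where N4 and N3 are the C4 and C3 concentrations.
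5. Multiply D by the suspect herd's f minus the other herd's f, and subtract the product from their δ15N gap. This is the decisive step, since an extra half of the diet from wild C4 plants can add a little over 1‰. Trophic enrichment cancels between comparable goats.
6. Put an interval on the residual by recalculating across the uncertainties in D, diets and herd means.
7. If the interval spans zero, report that natural pasture could account for the milk, without ruling out maize. If it is clearly positive, consider manured feed alongside drier ground, dung-enriched pasture and physiology.

Laboratories disagree about this offset, and it may vanish or reverse in other vegetation. Run those cases as well, and let your own plants decide, especially if perennial C4 grasses dominate either range.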